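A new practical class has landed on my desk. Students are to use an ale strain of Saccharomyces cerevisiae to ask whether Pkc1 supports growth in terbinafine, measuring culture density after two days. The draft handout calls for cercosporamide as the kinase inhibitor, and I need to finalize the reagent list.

That handout could teach a false negative. In a clinical Candida albicans isolate in YPD, cercosporamide helps two ergosterol blockers, fluconazole and fenpropimorph, but not terbinafine. Staurosporine helps all three, and PKC1 deletion makes laboratory strains terbinafine-hypersensitive. Ale yeast may not follow suit, so I'll pilot terbinafine with vehicle and each inhibitor on one plate, at individually mild doses, normalizing to terbinafine-free controls. The handout will explain that staurosporine inhibits many kinases and that proof takes genetics. Staurosporine goes on the reagent list.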